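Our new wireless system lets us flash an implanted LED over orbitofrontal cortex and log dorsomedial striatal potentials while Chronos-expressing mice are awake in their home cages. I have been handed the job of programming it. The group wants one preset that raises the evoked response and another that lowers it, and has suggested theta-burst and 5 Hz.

I cannot label these presets by what they do in slices. That logic holds in some awake circuits, but here both will probably resemble no treatment, while five minutes of 60 Hz should lower responses sharply. Findings are few and vary by lab, so our device needs its own check.

After confirming that the LED evokes dependable responses, I will run all three patterns plus a probe-only program in separate mice, logging 30 minutes before and after. A preset earns its label only when its percentage change, averaged per mouse, clearly differs from the probe-only change.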